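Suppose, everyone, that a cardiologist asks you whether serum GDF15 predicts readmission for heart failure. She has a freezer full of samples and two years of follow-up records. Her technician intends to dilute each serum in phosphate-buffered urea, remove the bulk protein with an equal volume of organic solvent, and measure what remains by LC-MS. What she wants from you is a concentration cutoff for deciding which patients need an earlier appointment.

That phosphate should catch your eye. Salt makes small proteins precipitate at lower solvent percentages, so her cutoff could reflect preparation losses. Have her use one volume of serum, one of pure water and three of acetonitrile, then spin and keep the liquid. That gives 60%, where albumin falls out and GDF15 can stay dissolved. Her planned 50% leaves more albumin, and urea may worsen that. Acetonitrile supplies the partial unfolding anyway. Support for the salt effect is only qualitative, so check recovery of intact GDF15 before you model any outcomes.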